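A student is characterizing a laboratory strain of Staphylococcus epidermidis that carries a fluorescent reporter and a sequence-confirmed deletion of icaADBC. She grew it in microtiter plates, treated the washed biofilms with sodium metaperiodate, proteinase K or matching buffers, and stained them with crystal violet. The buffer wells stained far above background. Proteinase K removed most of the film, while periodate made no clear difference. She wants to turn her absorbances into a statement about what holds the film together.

The usual approach reads periodate resistance as independence from poly-N-acetylglucosamine (PNAG), and its flaw is that PNAG-dependent biofilms can also resist periodate. Following the signal shows whether that matters here.

Blank-corrected absorbance tracks attached biomass. The fraction surviving treatment is therefore treated/control, using the matching buffer, which gives:

Percentage removal = 100 × (1 − treated/control).

Removal near zero can mean either that the target was dispensable or that the reagent failed to break it. Periodate may fail because it opens sugar rings without cutting the backbone. Protease sensitivity cannot separate these explanations, since a matrix can need both protein and PNAG. Some labs see this resistance and others do not, so with potential PNAG producers, check by running the PNAG-cleaving enzyme dispersin B beside periodate.

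Hidden PNAG dependence, however, requires PNAG. This strain lacks icaADBC, the operon needed to make it, so the ordinary reading holds. The student should calculate removal, confirm that the protease effect exceeds replicate variation, and report a protein-dependent, PNAG-independent biofilm under these growth conditions.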